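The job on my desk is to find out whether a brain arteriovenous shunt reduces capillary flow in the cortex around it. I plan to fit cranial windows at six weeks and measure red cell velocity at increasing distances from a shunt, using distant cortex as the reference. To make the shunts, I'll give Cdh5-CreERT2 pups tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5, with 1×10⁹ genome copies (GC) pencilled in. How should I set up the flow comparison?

A quick velocity-versus-distance curve from those mice would credit one shunt with the effects of many. At 1×10⁹ GC there are dozens of lesions per brain, so my reference cortex could lie beside another one. Survival is also shortened, leaving me to image a selected group of survivors.

I have to fix induction first. Very little vector is needed, perhaps because newborn endothelium responds so readily to mutant KRAS. A dose of 3×10⁷ GC gives about two malformations, with feeding arteries and draining veins, in mice that reach adulthood. I'll try our lot at that dose in two litters, record deaths and count whole brains at P42, moving about threefold at a time until most survive with one to three lesions.

I can't choose where those lesions form, so I'll map each brain by angiography before placing a window and allow for mice with no accessible shunt. Controls will get empty vector and tamoxifen. I'll induce at 3×10⁷ GC to begin with and measure flow only around mapped, isolated shunts.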